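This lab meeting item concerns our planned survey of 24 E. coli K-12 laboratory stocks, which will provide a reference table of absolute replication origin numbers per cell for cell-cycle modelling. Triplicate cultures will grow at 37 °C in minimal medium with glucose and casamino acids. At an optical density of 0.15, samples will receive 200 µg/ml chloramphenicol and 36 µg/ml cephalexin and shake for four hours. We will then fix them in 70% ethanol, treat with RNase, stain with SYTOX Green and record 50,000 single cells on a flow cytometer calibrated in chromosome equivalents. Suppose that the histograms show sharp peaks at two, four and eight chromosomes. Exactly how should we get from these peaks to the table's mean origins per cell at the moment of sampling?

Chromosome number after run-out equals origin number at sampling only if existing forks finish, no further origins fire and no cells divide. Under those conditions, the answer is the mean of the peaks weighted by cell number.

Incomplete replication is unlikely here. Four hours is 240/60 = 4 times an assumed, generous 60-minute replication period, and stalled forks would smear the peaks. RNase treatment, calibration and counting single cells address RNA staining, peak assignment and clumps.

Sharp peaks do not, however, show that initiation stopped immediately. Chloramphenicol blocks protein synthesis but permits transcription, so cells already close to initiation might still fire their origins, although results differ between laboratories on whether more do so than with rifampicin. They would move cleanly from two to four, or four to eight. Assuming a 35-minute doubling time, five minutes' worth of escaped initiation inflates the mean by 2^(5/35) = 1.10, and fifteen minutes' worth by 2^(15/35) = 1.35. The bias could thus be modest or serious, and could differ among stocks. Cells already constricting might also divide despite cephalexin, lowering the mean, with no guarantee that the errors cancel.

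The three peaks deserve attention too. A uniform population initiating synchronously once per cycle normally contains two adjacent classes, such as two and four. Cell-to-cell variation can supply a third when initiation falls near division, but substantial fractions at both two and eight in one culture would raise suspicion of escape or heterogeneous growth.

For each culture, fit the peak areas to obtain cell counts N2, N4 and N8, calculate (2 × N2 + 4 × N4 + 8 × N8)/(N2 + N4 + N8), and average the triplicates with their spread. Treat this as chromosomes per cell after run-out until it passes two checks. First, compare parallel aliquots given rifampicin and cephalexin for each stock, using the rifampicin value if run-out is complete and the chloramphenicol value is higher. Second, count cells at drug addition and after run-out, multiplying the mean by the final-to-initial count ratio if division occurred.

The weighted mean is secure as a chromosome count. As an absolute origin count, it carries a real risk of overestimation whose size these histograms alone cannot reveal.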